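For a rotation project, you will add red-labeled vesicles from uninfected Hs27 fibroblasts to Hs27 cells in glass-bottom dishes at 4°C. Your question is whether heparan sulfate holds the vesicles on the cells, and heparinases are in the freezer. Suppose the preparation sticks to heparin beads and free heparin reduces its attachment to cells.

**1. Do the heparin observations predict less binding after digestion?**

No. In this pairing, digesting heparan sulfate from either vesicles or cells increases attachment approximately 2- to 2.5-fold.

**2. What comparison answers your question?**

Outcomes differ among labs, so test your own mock-treated and heparinase-treated dishes in paired repeats. Use equal vesicle doses and confirm digestion by immunostaining.

**3. How should you image them?**

A nearly saturated control would hide much of any increase. Choose one setting that can capture a fall or a several-fold rise, and keep the brightest dish below saturation.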